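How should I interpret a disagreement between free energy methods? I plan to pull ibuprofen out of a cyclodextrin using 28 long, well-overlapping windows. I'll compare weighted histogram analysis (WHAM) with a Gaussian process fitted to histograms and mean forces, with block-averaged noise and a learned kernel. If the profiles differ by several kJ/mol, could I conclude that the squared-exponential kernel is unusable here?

**Best answer:** The usual suspect is gaps in WHAM's coverage, but your overlap takes care of that.

Look at what you've locked. A mistaken constant drags the fitted quantities away from their proper values. Plant virologists meet this when they assume equal shares of two colour reporters: any imbalance makes them undercount the genomes founding replication in a cell.

Your constant is the noise, which allows nothing for an imperfect kernel. I suspect that your length scale could collapse to compensate, as it can in peptide–membrane work. You might then discard a serviceable kernel.

Before judging it, learn the noise too, so that it covers mismatch as well as sampling. Use one unknown variance for histogram values and one for mean forces, sampled with length scale and amplitude under broad priors. If this is the explanation, the noise should exceed your block estimates, the length scale should grow, and the profile should approach WHAM's.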